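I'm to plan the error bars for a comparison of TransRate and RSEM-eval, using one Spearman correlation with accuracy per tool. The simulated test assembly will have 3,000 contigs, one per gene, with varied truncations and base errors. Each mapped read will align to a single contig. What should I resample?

First, is that the right statistic to put an interval on? Both scores depend on dividing up a finite supply, where a stronger claimant can hide a good one. That's probably how host RNA keeps viral RNA off a mutant immune sensor that can't let go. With contigs, a longer one can take an accurate neighbour's reads, and the resulting bottom scores can swing a comparison of tools.

But that requires reads with more than one possible home, and mine will have none. No contig can lose reads to another.

So one analysis will do. I'll resample matched contigs with replacement 2,000 times, calculate both correlations on each draw, and report their difference with its 95% interval.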